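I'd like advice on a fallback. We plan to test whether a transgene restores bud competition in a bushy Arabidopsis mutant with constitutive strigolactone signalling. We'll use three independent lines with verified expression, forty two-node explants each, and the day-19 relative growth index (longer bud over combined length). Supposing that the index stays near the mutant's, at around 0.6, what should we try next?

Most people would suspect a silent transgene, but your verified expression answers that. I'd look instead at judging nineteen days by the last one, because a response can come and go before it is measured. Fish-tank bacteria disturbed by antibiotics can resemble controls a week after dosing, possibly through water exchange.

Your transgene might likewise restore dominance, only for the leading branch to stop and the inhibited bud to catch up. Some lines with this signalling background do that, and you would be discarding a real restoration of competition.

A low final index is ambiguous until you know that the branches grew concurrently. Before building another construct, repeat with daily measurements of both buds, including the parent mutant. Restored competition should appear as more explants in which one bud waits while the other elongates, even if they finish level. Grow one-node explants alongside, to see whether late starts or early stops also occur without a competitor.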